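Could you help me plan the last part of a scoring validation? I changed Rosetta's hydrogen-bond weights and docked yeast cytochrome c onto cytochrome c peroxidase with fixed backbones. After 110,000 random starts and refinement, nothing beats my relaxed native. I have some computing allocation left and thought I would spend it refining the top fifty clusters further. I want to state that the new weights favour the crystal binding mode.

Spend the allocation on replica exchange instead. Your short searches may have bypassed a deeper false funnel, and those fifty clusters cannot tell you about unreached basins. Run four independent low-resolution simulations, each exchanging among three temperatures that range from mostly bound to mostly unbound. Exclude the hottest level and interchain scores above +10, then put everything left through your native's refinement protocol. Make your statement, provisionally, only if replicas repeatedly dock and undock, the simulations cover the same regions, and the native is clearly best. Any clearly lower non-native basin refutes it.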